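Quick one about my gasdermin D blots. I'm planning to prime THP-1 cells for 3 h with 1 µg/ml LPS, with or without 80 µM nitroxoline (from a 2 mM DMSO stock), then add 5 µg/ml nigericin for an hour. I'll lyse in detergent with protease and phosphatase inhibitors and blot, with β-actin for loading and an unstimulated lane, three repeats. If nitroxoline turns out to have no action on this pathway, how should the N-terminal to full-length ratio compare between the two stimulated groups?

Before comparing the lanes, it's worth working out what goes in with the drug. Reaching 80 µM from a 2 mM stock is a 25-fold dilution, so the nitroxoline wells will contain 4% DMSO, about 0.56 M. As you describe it, the other stimulated group gets no matching solvent.

That is roughly forty times the usual 0.1%, and the cells will sit in it through priming and, unless you wash, through nigericin treatment. At a few percent, DMSO dampens LPS-driven inflammatory signalling and inhibits NLRP3 inflammasome activation. Less active caspase-1 means less gasdermin D cleavage. Four hours at this concentration can also stress the cells, but suppression is the likelier net effect. Neither β-actin nor the unstimulated lane would reveal the solvent as the cause.

A smaller concern is that pyroptotic cells detach and leak, so collecting only attached cells can lose N-terminal fragment and actin from the most strongly responding wells. That could shrink the apparent difference, although it wouldn't make the groups comparable. Pellet the floating cells into each lysate and keep the supernatants.

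So even if nitroxoline does nothing to this pathway, I'd expect a lower N-terminal to full-length ratio in the nitroxoline group, with a weaker band at about 31 kDa relative to the one at 53 kDa. The size of the drop would need measuring, but it could easily pass for drug inhibition. Make a stronger stock, ideally 80 mM for 0.1% final DMSO or 40 mM for 0.2%, check that it stays dissolved on dilution, and give every group the same solvent concentration. If you must use the present stock, add an LPS plus nigericin group with 4% DMSO as the comparator, accepting a reduced signal. Against that matched vehicle, inactive nitroxoline should give the same ratio.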